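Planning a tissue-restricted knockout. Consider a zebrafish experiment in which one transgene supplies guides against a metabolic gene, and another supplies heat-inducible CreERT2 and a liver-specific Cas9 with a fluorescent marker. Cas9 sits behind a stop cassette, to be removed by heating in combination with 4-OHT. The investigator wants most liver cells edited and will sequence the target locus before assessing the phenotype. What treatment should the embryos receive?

Permanent excision makes one shock seem sufficient, but permanence says nothing about how many cells undergo it. Where zebrafish Notch-responsive Cas9 is unlocked this way, one shock leaves most brain barcodes intact, and three distant shocks barely improve the gel. An early shock followed by rapid cycling edits the majority, with more deletions spanning several sites. The advantage is not established for a liver promoter or an endogenous target, so it should be checked first.

One clutch is divided between the customary treatment and cycling, with equal 4-OHT exposure. The cycling group is heated to 37°C for 35 minutes at 8 hours post-fertilization and kept overnight in 10 µM 4-OHT at 28.5°C. From 24 hours, embryos sit singly in PCR tubes containing 100 µl of that solution through 16 alternations of 25 minutes at 37°C and 45 minutes at 28.5°C. The drug is renewed after the fourth, and treatment closes with four hours in dishes of drug at 28.5°C.

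At three days, livers are sequenced from several embryos per group, selected for both transgenes without regard to marker expression. The schedule with the larger edited fraction goes forward to the knockout experiment.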